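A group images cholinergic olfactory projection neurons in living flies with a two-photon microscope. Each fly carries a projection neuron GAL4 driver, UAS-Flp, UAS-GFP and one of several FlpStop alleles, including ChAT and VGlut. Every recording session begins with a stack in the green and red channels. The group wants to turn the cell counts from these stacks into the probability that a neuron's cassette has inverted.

A green neuron becomes red through two events: Flp inverts the cassette, and the cell then expresses tdTomato from within the host gene. Let p be the probability of inversion and q the probability that an inverted reporter is visible. For each brain,

f = double-positive cells / GFP-positive cells ≈ p × q.

Equating f with p assumes that q is one. Since q can be smaller, f is only a lower bound. If a silent host locus represses the reporter, q can approach zero, and f vanishes whatever p is.

It follows that each locus and cell type needs its own prediction, based on host-gene expression. Here ChAT should label most cells and VGlut few or none, as in cholinergic Mi1.

Broken components also give zero. Therefore, test VGlut with nSyb-GAL4 and UAS-Flp, expecting patterned labelling, and test the projection neuron driver with an allele known to label those cells. If both succeed, the zero belongs to the pairing.

Repression remains a hypothesis from one cell type. Separating low q from low p requires orientation-specific PCR on sorted neurons.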